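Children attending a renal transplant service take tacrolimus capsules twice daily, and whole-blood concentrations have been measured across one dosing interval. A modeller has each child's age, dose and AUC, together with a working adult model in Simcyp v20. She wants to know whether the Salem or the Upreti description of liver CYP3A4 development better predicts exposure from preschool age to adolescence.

An oral AUC reflects gut and liver together:

AUC = dose × fa × Fg × (Fh/CL).

Here fa is the fraction absorbed, Fg and Fh are the fractions surviving each organ, and CL is clearance. Write Fg = 1/(1 + k), with k proportional to intestinal activity. Tacrolimus has Fg near 0.2, so k is about 4 and AUC is almost inversely proportional to it.

If dose and absorption are right, dividing prediction by observation gives:

FE = (predicted Fg/true Fg) × [predicted (Fh/CL)/true (Fh/CL)].

Two runs therefore isolate the liver only when they share the first factor. The defaults break this condition, since Salem comes with intestinal maturation and Upreti with none.

It follows that she must enter identical gut curves in both runs. Because the true curve is unknown, she repeats the pair with maturing, flat and Upreti-shaped intestines, holding CYP3A5 ontogeny constant. She then seeks a small 10^mean(|log10 FE|) and a near-zero slope of FE against age. A ranking that flips between intestines leaves hepatic maturation unidentified.

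Reports disagree on the best pairing, so she should verify hers against peaks and troughs too.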